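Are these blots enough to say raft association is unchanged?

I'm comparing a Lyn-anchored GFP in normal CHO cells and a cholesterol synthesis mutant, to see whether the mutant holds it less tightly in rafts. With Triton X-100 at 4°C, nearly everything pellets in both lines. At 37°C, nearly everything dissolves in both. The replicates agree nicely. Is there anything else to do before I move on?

Even weak association can survive cold Triton, and even strong association fails at 37°C, so matching endpoints can hide a big difference. Add a temperature between them, where only the weakened association gives way. Try 20°C first, but that value has little evidence behind it, so pilot a range on normal cells and pick where release just begins. Then fix it, extract both lines for 10 minutes in a controlled block, and compare pellet/soluble ratios by Welch's t-test across at least three biological replicates. Extra mutant solubility there alone indicates weakened association.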